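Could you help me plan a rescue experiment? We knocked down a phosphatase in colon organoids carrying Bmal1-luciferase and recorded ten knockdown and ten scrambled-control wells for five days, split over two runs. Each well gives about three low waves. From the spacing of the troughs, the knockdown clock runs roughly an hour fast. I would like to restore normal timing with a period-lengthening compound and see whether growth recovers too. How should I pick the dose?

Your rescue depends on the knockdown really shortening the period, so check that before ordering anything. Low waves can change shape from day to day. If the last of three troughs arrives two hours early for that reason, you measure an hour of shortening, while another landmark may show significant lengthening.

Detrend with a centered 24-hour moving average, smooth over three hours, and keep hours 24 to 96. Get five periods per well: τ from fitting y = A·exp(−kt)·cos(2πt/τ + φ), and the average spacing of peaks, of troughs, of upward mean-crossings, and of downward mean-crossings. Test knockdown against scrambled separately for each, shuffling labels 10,000 times within runs and multiplying each p-value by five.

If all five point toward shortening, even with some nonsignificant, use their range as the shift your dose titration should undo. If only troughs show it, the premise is tentative. If significant differences have opposite signs, the direction is unresolved and you cannot yet choose between a lengthening and a shortening compound. In either doubtful case, record longer or use a second clock reporter first.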